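Two rounded protein shells, side by side, can pass for the fused twin particle of a plant geminivirus. Mutants unable to build the junction still make such pairs, probably held together by DNA, so counting pairs can make them look competent.

Bacterial mutants that cannot make biofilm matrix still form dark clumps when viruses burst their neighbours, and image analysis credits them with biofilm. In each case, a defect is concealed because the shape survives without the defining structure.

**Exercise**

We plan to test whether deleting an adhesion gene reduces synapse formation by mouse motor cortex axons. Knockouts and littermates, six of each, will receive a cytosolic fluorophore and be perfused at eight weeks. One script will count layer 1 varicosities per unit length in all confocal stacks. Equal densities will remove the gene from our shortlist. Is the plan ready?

**Solution**

The readout is a shape that might persist without the thing it represents. When that happens, failures are scored as successes. A swelling without a synapse corresponds to the unfused pair or the matrix-free clump. If knockout axons lose synapses but stay beaded, an important gene will be discarded. Whether they do is unknown. Bacterial clumps can sometimes be excluded by area, but swelling size cannot certify a synapse.

The plan needs a calibration, because varicosity counts can admit non-synaptic swellings and omit synapses between them. Reported reliability differs among laboratories, and a factor from controls need not hold in knockouts.

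For each genotype, image blood vessels alongside the axons and use them to align volume electron microscopy of the same tissue. Examine swellings and shafts to obtain p, the proportion of varicosities with synapses, and s, the proportion of presynaptic sites the script finds. Compare densities multiplied by p/s, carrying both uncertainties. Until then, report varicosity densities with sensitivity ranges and keep the gene listed.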